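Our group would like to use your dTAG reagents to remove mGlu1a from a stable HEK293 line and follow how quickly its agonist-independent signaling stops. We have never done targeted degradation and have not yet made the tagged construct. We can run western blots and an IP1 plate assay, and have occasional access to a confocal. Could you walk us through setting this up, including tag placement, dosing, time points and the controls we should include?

Fuse FKBP12(F36V) and an HA tag to the C-terminus through a flexible linker, because the extracellular N-terminus is inaccessible to the ubiquitin ligase. Tagging may disturb Homer and PDZ interactions, so validate the fusion first.

1. Compare tagged and untagged receptor transiently for basal and agonist-stimulated IP1. Then make a modestly expressing stable line from parental cells.
2. Test dTAG-13 and dTAGV-1 at 5, 50 and 500 nM for 4 and 24 hours, keeping DMSO at 0.1%. They recruit different ligases, so one may work better.
3. Blot for HA, heating samples only to 37°C to limit aggregation, and quantify both monomer and dimer against a lysate dilution series.
4. Using the lowest dose giving maximal loss of both protein and basal IP1, sample both at 0, 0.5, 1, 2, 4, 8 and 24 hours. Stagger dosing so everything finishes together.
5. Add lithium only for the final 20 to 30 minutes, since earlier IP1 accumulation would hide the decline.
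6. Remove released glutamate with glutamate-pyruvate transaminase plus pyruvate, so basal signaling is truly agonist-independent.

A little of a highly active receptor may nearly saturate the pathway, so 90% degradation could leave half the signal, and a blank blot does not prove signaling has stopped. Check whether mGlu1a behaves this way by plotting IP1 above parental background against remaining protein.

Include DMSO, the matching inactive degrader, parental cells and degrader-treated untagged receptor. An inverse agonist such as BAY 36-7620 provides a benchmark for rapid silencing and tests whether leftover signal comes from the receptor, while MLN4924 pretreatment (1 µM) should block degradation.

Use the confocal to confirm loss from the plasma membrane. If degradation is poor, try another linker or fall back on doxycycline-controlled expression, accepting slower kinetics and possible signaling from leak.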